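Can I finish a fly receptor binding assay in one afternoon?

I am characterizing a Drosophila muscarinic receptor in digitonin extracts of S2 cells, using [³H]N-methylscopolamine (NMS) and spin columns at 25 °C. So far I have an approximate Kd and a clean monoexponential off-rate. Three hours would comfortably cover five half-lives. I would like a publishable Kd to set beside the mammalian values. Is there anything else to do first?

Follow binding out to 21 hours before committing to three. Use NMS below, near, and above Kd, sampling often in hour one and then at 3, 6, 9, 15, and 21 hours.

Your off-rate cannot exclude a slow shift toward weaker binding. With Sf9-expressed M2 in digitonin at 30 °C, such a shift seems to be why NMS binding tops out around 20 minutes and then sinks, holding steady over hours 9 to 21. That preparation takes about 15 hours, and stopping at three inflates affinity or capacity. Your receptor may behave differently.

If your counts rise and fall, fit B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t) with the plateau P unconstrained. The relative error after the peak is about (A/P)·exp(−k_slow·t). Do not assume the protein is dying. Persistent loss suggests that, but a lasting nonzero level favors redistribution.

Pick a time when all three curves have settled, and match their endpoints to an independent saturation curve. If you suspect a labile fraction, see whether saturating NMS added late brings the counts back.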